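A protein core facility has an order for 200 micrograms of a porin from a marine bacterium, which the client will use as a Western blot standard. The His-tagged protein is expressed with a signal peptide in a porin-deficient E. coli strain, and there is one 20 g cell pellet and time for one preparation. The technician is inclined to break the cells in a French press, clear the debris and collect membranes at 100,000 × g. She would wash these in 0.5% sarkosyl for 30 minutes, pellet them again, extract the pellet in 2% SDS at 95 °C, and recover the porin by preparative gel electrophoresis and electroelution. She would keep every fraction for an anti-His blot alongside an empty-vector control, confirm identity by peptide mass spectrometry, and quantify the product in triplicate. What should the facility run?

A Western blot standard needs the right polypeptide in a known amount, so the loss of folding and channel activity in hot SDS costs the client nothing. Boiling should also turn any trimers into monomers that run as one band. The quantity is undemanding, since 200 micrograms requires a final recovery of only 10 micrograms per gram of cells. Even modest expression should cover that after electroelution losses.

The sarkosyl wash is less predictable. Too little detergent for the membrane from 20 g of cells would leave inner membrane proteins behind, but that would mainly add contaminants for the gel to separate. A stronger or longer wash could dissolve a foreign porin that sits loosely in the E. coli outer membrane, and this might happen even at 0.5%. Overexpression could also saturate export, leaving aggregates that sediment with the debris. Either outcome would be serious if fractions were discarded, but all are being kept, and the anti-His blot will show where the protein went. The single pellet is therefore not staked on the porin behaving typically.

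Gel capacity is probably a tighter constraint than porin supply, because overloading would smear neighbouring proteins into the excised band. The wash helps by removing much of the unwanted protein, and the host lacks the major porins most likely to migrate nearby. An added nickel column would bring detergent adjustment and further losses for purity that is unlikely to be needed. Mistaken identity is already covered by the empty-vector control and mass spectrometry.

The facility should run the preparation as the technician proposes, from French press through sarkosyl wash, hot SDS extraction and electroelution, with her planned checks and nothing added.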